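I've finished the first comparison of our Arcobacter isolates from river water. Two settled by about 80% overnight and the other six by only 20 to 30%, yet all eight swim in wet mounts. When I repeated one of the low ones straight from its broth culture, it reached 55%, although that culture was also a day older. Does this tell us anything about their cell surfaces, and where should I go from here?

It hints at a surface difference, but you can't claim one yet, because one isolate moved from 20 to 30% up to 55% with a change in preparation and age. Swimming doesn't contradict the result, since motile cells can still clump through flagella or other surface structures. Settling also depends on cell size, viability and how well cells keep swimming overnight.

I'd go in this order:

1. Take that isolate and one strong settler, and test younger and day-older cultures, each straight from broth and washed into PBS. This separates age from preparation.
2. Repeat all eight under one condition, using three independent cultures at OD600 0.5 in identical tubes. Sample just below the surface at 0, 2, 4, 6 and 24 hours, with a parallel tube mixed at the end to correct for growth or lysis.
3. Examine the sediment and recheck motility at the end. Clumps support autoaggregation, whereas single immobile or elongated cells suggest passive settling.

If the same two still stand out, compare proteinase K treated cells with mock treated ones. Loss of clumping would implicate surface proteins, including flagella. Hydrocarbon adhesion is a cheap, though rough, follow-up for hydrophobicity. Identify the isolates to species as well, since your two groups could simply be different species.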